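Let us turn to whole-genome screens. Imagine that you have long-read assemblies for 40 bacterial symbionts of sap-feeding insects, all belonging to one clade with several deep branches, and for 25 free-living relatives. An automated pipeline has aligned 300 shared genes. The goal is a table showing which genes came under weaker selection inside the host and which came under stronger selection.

Lineages sharing a lifestyle can experience opposite selection on the same gene. RELAX fits just one exponent to its test branches: ω(test) = ω(reference)^K, where ω is dN/dS. Any row of your table could therefore show significant intensification, K above one, while some symbionts are relaxed, below one.

So define the major subclades beforehand and test each, gene by gene, against the same explicitly labelled free-living reference, leaving other symbionts unlabelled. Correct for multiple tests. Keep a single entry where directions agree, and give each subclade its own wherever they conflict.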